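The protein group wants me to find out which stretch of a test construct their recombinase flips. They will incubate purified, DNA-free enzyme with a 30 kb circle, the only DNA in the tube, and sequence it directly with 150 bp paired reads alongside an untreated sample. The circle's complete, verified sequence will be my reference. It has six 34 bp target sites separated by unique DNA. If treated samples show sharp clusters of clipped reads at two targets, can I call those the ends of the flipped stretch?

The question is whether those reads could really belong somewhere else. In cattle, a segment missing from the reference can leave clipped reads at its true position and at a distant site that is intact. That problem needs DNA in the sample that has no counterpart in the reference. My tube contains one molecule type, and I have its entire sequence. Recombination reorders that sequence, so both sides of any new junction have a true source to align to. The targets are also much shorter than my reads, and their unique flanks tell them apart. I can use ordinary breakpoint calling.

First, I'll trim adapters and low-quality ends, then align the treated and untreated reads with identical settings, keeping supplementary alignments. I'll treat the first and last bases of the reference as neighbours, since the construct is circular.

Second, I'll count clipped reads at each coordinate and pick out the clusters that appear with enzyme treatment.

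Third, I'll read off where the clipped portions align. For an inversion, a read entering one target continues on the opposite strand beside the other target. Pairs straddling a junction map in the same orientation, with forward pairs supporting one junction and reverse pairs supporting the other.

Fourth, I'll join the two linked clusters into one event. Where the targets share identical bases, I'll give the crossover as an interval within the target.

Finally, I'll estimate the flipped fraction at each end as the number of reads spanning the new junction divided by the total spanning either the new or the original junction, and average the two ends.

I'll report the stretch between those two targets as inverted, straight from the short reads, and send the group its coordinates and the flipped fraction.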